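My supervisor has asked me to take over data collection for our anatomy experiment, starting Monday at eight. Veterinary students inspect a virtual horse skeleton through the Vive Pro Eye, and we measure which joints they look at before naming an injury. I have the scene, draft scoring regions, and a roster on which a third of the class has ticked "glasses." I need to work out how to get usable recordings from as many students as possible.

A student can see perfectly while the tracker's illuminators are covered, because glasses can pin the lower rubber flaps against the headset lenses. Blaming the prescription would cost me usable volunteers. I will turn those flaps down at each fitting and verify that the frames leave them there. I will also arrive early to warm the headset until nothing mists up when worn. Failed calibration means removing it, checking both things, and trying again. This is practical experience without controlled testing, so I will tally my retries. Even successful glasses recordings will be noisier and less accurate, which my joint regions must allow for.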